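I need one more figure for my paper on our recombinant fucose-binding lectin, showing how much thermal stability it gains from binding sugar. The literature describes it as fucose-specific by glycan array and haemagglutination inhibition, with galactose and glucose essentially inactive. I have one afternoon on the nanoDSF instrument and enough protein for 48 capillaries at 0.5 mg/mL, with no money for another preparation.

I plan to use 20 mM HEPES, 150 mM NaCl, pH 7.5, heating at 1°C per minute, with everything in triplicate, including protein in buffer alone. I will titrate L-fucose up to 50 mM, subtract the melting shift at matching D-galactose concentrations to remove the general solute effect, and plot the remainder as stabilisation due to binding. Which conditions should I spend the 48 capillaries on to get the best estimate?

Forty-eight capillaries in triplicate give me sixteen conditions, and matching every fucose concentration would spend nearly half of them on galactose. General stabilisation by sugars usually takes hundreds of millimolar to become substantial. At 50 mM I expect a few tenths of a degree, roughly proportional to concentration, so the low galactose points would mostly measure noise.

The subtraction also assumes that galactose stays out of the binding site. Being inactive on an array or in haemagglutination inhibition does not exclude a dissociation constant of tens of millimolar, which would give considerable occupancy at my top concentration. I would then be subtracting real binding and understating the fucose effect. Need the binding even be weak, or at the fucose site? Inhibition only detects competition at sites that grip the red cells, and arrays only offer tethered sugars. Neither would reveal a separate pocket that buries the end normally used for tethering. Affinity for free galactose is therefore undetermined, and the same goes for glucose. Matching shifts from those two could simply mean that both bind.

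I would rather spend the spare capillaries on controls of different shapes, which are unlikely to fit one pocket equally well. My sixteen conditions will be buffer alone, fucose at 0.1, 0.5, 2, 10, 25 and 50 mM, and galactose, xylose and sorbitol each at 2, 10 and 50 mM. The 2 mM points earn their place after all, because a clear shift there would point to binding.

I will compare each series with buffer first, and subtract only a small, linear trend shared by dissimilar controls. If galactose rises above it, I will show it separately as a possible ligand. Without a shared trend, I will report uncorrected shifts.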